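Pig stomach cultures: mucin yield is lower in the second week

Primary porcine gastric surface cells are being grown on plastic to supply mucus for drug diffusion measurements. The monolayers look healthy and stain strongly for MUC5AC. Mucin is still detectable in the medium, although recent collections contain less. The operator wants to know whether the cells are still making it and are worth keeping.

The cells may be draining old reserves, which staining and medium assays alone cannot reveal. Compare freshly isolated cells with day-7 and day-14 cultures from the same pig. Track MUC5AC mRNA against stable reference genes, full-size MUC5AC by blot, and cellular and released mucin per unit of cell protein over matched intervals. Keep cultures in which all four hold up. Reject those whose transcript has gone despite working controls, however brightly they stain. This advice rests on limited conjunctival evidence, so establish acceptable losses with your own replicate gastric cultures.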